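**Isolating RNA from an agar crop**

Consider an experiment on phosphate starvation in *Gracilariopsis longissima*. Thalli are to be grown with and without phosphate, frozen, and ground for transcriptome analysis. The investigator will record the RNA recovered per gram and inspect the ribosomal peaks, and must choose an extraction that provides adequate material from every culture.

The appropriate starting method is lysis in guanidine without phenol, followed by silica column purification and DNase treatment. Abundant polysaccharide is a misleading guide here. In this species and *Gelidium vagum*, CTAB with lithium chloride produces only a fraction of the column yield, typically a quarter or less, with inferior integrity. As the mechanism remains undetermined, extension to other agar producers is uncertain. The working rule is to begin with guanidine and silica for agar producers, select phenol-free CTAB for brown algae, and try both on other seaweeds.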